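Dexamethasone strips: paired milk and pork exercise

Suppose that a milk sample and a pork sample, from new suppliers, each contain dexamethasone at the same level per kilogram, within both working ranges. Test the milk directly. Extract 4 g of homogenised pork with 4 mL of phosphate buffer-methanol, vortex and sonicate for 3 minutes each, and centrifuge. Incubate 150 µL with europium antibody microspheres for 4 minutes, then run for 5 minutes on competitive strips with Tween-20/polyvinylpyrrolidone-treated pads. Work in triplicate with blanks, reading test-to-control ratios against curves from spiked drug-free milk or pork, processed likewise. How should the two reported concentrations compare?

I first follow the drug through each preparation. Milk goes on undiluted, whereas 4 g of pork contributes roughly 3 mL of water to 4 mL of extractant, so its drug is diluted nearly twofold and some stays in the pellet. The raw ratios will differ, but the pork standards undergo the same dilution and losses, so the curve already accounts for them. Dexamethasone is stable to brief sonication and binds tissue reversibly, so spiked and naturally present drug should extract reasonably alike.

Next I consider what the reagents do besides their jobs. Methanol precipitates proteins, can weaken antibody binding and changes wetting of the membrane. Tween-20 can take up some steroid into micelles and disperse fat, while polyvinylpyrrolidone alters viscosity and adsorption. Tubes and pads may retain a little drug, and the europium is largely protected inside its microspheres. Each effect is also present in the corresponding standards, so none should create a systematic difference after calibration.

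That leaves the light clean-up and the new suppliers. Milk fat and casein, or pork protein and pigment, could slow flow or affect binding and fluorescence. Only the difference between each sample and its own calibration matrix matters, however, and the test-to-control ratio partly corrects for changes in particle delivery and brightness. Buffering and centrifugation further even out the pork extracts. A large error would need something unusual, such as sour or mastitic milk or much fattier meat, and nothing here suggests that. Ordinary supplier variation should add modest scatter.

I expect the two reported concentrations to agree within normal strip precision, roughly 10–20%, and both to be near the true level. I would read each against its own curve, expressed per kilogram of original sample, and apply no further dilution or recovery factor to the pork. Converting milk from litres to kilograms changes its result by only about 3%.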